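Can an assay find more of a substance when none has been added? Antibodies detect the bacterial glycolipid lipoarabinomannan more sensitively once alkali strips off its esters, probably because these obstruct recognition. In general, a binding signal depends on how many sites are open.

**Exercise**

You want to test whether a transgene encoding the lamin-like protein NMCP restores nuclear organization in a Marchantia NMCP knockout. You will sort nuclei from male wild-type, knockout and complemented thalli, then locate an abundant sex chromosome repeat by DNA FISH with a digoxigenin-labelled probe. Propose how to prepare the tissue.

**Solution**

The comparison relies on binding in samples with different internal packing, and preserving them can close off more sites in one than another. The repeat stands in for the glycolipid, the probe for the antibody, and formaldehyde crosslinks, probably, for the esters. Which line suffers cannot be deduced, but here it is known to be the knockout. You would lose the baseline for judging rescue.

Fixation adequate for wild type can abolish the knockout's signal despite the repeat's abundance. Whereas the esters must be removed, crosslinks can simply be limited. Start all three lines at 0.1% formaldehyde, or 125 µL of 16% stock in 20 mL. This working value reveals the mutant locus and leaves the wild-type locus compact and peripheral. Pilot it against 0.3% and 1% for equal times, then select one concentration giving intact nuclei and similarly high detection in every line.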